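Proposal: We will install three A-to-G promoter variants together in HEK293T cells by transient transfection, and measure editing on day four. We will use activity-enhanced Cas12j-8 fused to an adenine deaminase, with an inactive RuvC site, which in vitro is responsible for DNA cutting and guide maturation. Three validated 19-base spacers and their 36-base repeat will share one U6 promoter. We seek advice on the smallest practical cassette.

Review: The cassette's size depends on whether a rule learned from isolated protein also governs intact cells. Such rules describe a deliberately stripped-down system, and building around them without checking can add parts that the real setting never calls for.

In this case the rule suggests that guides will be useless unless tRNAs or ribozymes release them. That proves too pessimistic. For reasons still unknown, engineered, RuvC-dead Cas12j-8 gives roughly single-guide levels of editing from three spacers separated only by repeats in HEK293T cells. Efficient editing reportedly survives removal of the 3′ HDV ribozyme too.

I recommend alternating repeat and spacer three times, followed directly by the terminator. That is 3 × (36 + 19) bases, plus about seven for initiation and termination, or about 172 before cloning ends. Since support comes from very few arrays, benchmark yours against the individual guides and their pooled plasmids, without varying editor or total guide DNA. A shortfall shared by array and pool suggests guide dose or competition for the editor. Consider processing elements only if the shortfall is the array's alone.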